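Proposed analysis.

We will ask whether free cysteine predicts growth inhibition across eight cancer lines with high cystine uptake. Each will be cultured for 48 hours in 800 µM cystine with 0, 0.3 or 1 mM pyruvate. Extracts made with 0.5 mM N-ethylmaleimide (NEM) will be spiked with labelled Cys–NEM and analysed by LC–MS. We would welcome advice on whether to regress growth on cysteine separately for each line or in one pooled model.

Review. Differences in ion suppression between lines are the usual objection, but your labelled standard covers them.

My concern is that the predictor includes something beyond the quantity it is named for. Measurements like that run high, especially when the true amount is low, and so flatten real contrasts. Calipers on a mouse's cheek measure muscle along with a small tumor, making very different tumors look similar however carefully the readings are repeated.

In your extracts, the addition comes from cysteine that pyruvate has bound reversibly as 2MTDC. Capping the free thiol drives that binding backwards. The cultures with most sequestration will be most overestimated, and either regression could wrongly suggest that growth is unrelated to free cysteine.

Please change the predictor before choosing a model. Even your mild NEM treatment measures free and bound cysteine together, and may erase pyruvate's effect entirely. Extract parallel wells with plain 80% methanol and measure 1DC and 3GC, the irreversible conjugates of cysteine with triose phosphates that form in live cells. Check triose phosphates and conjugate export, since shifts in either would confound these surrogates. Normalise each conjugate to its labelled standard, and model fold changes from each line's own pyruvate-free control.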